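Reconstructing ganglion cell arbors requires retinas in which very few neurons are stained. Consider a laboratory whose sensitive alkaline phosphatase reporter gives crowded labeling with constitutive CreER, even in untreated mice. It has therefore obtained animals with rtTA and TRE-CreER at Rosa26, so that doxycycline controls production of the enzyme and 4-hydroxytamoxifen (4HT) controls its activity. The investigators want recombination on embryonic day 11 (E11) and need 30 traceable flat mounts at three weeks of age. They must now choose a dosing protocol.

The most consequential choice is the first day of doxycycline. An unused Tet-responsive promoter can lose inducibility during development, probably by epigenetic silencing. With these alleles, starting after about E5 leaves few or no labeled cells, and increasing 4HT cannot activate an enzyme that was never made. Relying on promoter leak is unreliable for the same reason. Exposure from conception, on the other hand, permits some recombination without 4HT. The working window is E2–E4.

1. Check plugs daily and begin doxycycline around E3. Treat every plugged female, since visible pregnancy comes too late.
2. Supply 1 mg/mL in drinking water until E12. This is a reasonable pilot concentration, although it is not an established optimum.
3. Inject 4HT intraperitoneally once at E11. Vary its dose between litters while leaving doxycycline unchanged.
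4. Prepare doxycycline-only litters to measure background. As positive controls, give other litters doxycycline from conception plus 4HT.
5. Classify retinas as blank, sparse (1–50 cells), or denser, and select the regimen with the largest traceable fraction, p.
6. Collect at least 30/p retinas from several litters. For p = 0.6, this means 50. Even a good regimen may leave about a third blank.

If all retinas are blank, verify the doxycycline start date before increasing 4HT. An early start does not guarantee labeling, so the titration is still needed. If doxycycline alone produces labeling, lower its concentration or start nearer E4. Patches of cells may reflect early clones that stayed inducible and should not be counted automatically as single recombination events.

The window rests on coarse evidence from one driver in the retina, and silencing has been inferred rather than measured. Compare early and late starts before using other loci or tissues, and recalibrate for each reporter.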